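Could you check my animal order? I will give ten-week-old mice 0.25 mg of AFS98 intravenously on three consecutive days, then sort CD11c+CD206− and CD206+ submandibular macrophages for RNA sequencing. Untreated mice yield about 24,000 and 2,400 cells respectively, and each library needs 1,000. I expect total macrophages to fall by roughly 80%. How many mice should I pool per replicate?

Provisionally budget thirteen. Totals mostly reflect CD11c+ cells, which fall markedly. Both subsets need CSF1R to develop, but CD206+ results after brief blockade vary between labs, from relative sparing to marked loss, for untested reasons.

For each subset, divide required cells times a safety factor by baseline yield times retention. Assuming 0.05 retention for both, CD206+ cells set the pool: 1,000 × 1.5 ÷ 120 rounds up to thirteen. If they are spared, CD11c+ cells could become limiting. Before ordering, count each subset per gland in a few treated and isotype mice, then recalculate.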